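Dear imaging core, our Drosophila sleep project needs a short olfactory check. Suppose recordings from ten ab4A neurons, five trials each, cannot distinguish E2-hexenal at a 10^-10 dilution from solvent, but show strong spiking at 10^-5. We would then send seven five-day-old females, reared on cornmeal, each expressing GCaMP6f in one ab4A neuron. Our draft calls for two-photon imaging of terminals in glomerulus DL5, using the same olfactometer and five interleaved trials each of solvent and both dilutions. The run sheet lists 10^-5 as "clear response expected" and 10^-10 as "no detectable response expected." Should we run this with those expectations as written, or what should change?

Moving from spikes to terminal calcium adds an indicator, a dissection and a laser, so it matters whether any of them could reverse either expectation. GCaMP6f buffers calcium and can miss small changes in firing, but strong spiking should give an ample transient, even in one axon's arbor. Opening the head and scanning can damage tissue, although ordinary antennal lobe preparations preserve responses of this strength. DL5 is the correct target for ab4A.

The solvent and tubing can carry odor of their own, and residue from 10^-5 could exceed the nominal dose at 10^-10. However, your recordings would already have tested that dilution through the same olfactometer, and interleaved solvent trials capture background odor and airflow artifacts. Cornmeal supplies volatiles too, but ordinary rearing is unlikely to adapt away a strong response.

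The terminal also sits in a circuit that the antennal recording does not sample. Projection neurons pool many receptor neurons and can detect inputs too weak to resolve in any one of them. Your indicator, though, is confined to a single receptor neuron, so it gains no direct benefit from that pooling. Contacts from sister axons or other cells could alter its calcium, but they would have to generate a visible signal from a stimulus that left firing indistinguishable from solvent over fifty trials. That seems unlikely. Presynaptic inhibition could trim the response at 10^-5, but should not erase it.

Seven flies with five trials per condition are reasonable for this check, and "no detectable response" claims only what the measurement can support.

Run it with both expectations as written. I am very confident of a clear response at 10^-5, and fairly confident that 10^-10 will be indistinguishable from solvent.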